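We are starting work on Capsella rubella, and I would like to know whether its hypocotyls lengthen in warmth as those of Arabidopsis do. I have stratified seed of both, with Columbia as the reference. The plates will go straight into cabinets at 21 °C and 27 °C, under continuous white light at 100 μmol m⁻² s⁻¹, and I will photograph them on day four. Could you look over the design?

Most people would keep those cabinet settings, but even Columbia barely responds there, because the photoreceptor CRY1 masks warm elongation. Choose intensity, schedule and day length together. Either dim to about 10 μmol m⁻² s⁻¹, or stay at 100 and give everything four days at 21 °C before warming half for four more. In both regimes Columbia responds strongly, and losing CRY1 actually lowers its percent response. Eight-hour days can also work in bright light from germination. These settings come from limited Arabidopsis evidence, so pilot them in Capsella before calling it unresponsive.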